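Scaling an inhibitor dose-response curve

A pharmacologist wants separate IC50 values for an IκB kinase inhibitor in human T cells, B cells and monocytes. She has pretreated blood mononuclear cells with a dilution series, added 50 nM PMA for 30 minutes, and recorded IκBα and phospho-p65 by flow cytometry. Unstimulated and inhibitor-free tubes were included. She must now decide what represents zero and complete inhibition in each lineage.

Expect PMA alone to activate essentially all T and B cells. Protein kinase C drives this early signal without ionomycin, so gating on a supposed responsive T cell subset would discard inhibited cells and bias the IC50. Using whole-lineage medians, calculate:

Percent inhibition = 100 × (PMA alone − PMA with drug) / (PMA alone − unstimulated).

Fit these values against concentration. Monocytes show no robust PMA response here, leaving a denominator near zero, so repeat their series with 100 ng/mL ultrapure LPS. These expectations rest on few donors, so check each donor's controls.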